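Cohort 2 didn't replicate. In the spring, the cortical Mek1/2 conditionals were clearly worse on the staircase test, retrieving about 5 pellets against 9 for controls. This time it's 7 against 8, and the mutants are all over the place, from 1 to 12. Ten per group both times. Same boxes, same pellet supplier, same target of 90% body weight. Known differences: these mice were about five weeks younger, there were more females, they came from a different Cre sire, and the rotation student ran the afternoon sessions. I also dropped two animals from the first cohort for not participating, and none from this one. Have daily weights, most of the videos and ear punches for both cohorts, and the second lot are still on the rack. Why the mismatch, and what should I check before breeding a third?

My first suspect is the new sire, because scores from 1 to 12 suggest that the mutants differ in how much Mek they have lost. Regenotype both cohorts and sires for Cre and the floxed and deleted alleles, which catches miscalls and germline recombination.

Next, the exclusions may have inflated the spring effect. Rescore the videos blind with one participation rule, separating attempts from successes, and test the genotype by cohort interaction. With ten per group, the cohorts may not truly differ. Then plot scores against tester, sex and actual weight, since younger, growing mice are hungrier at 90%.

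Retest cohort 2 with one handler at one hour, then measure cortical MEK1/2. If high scorers retain protein, change the breeders. If deletion is uniform, power cohort 3 for a smaller effect.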